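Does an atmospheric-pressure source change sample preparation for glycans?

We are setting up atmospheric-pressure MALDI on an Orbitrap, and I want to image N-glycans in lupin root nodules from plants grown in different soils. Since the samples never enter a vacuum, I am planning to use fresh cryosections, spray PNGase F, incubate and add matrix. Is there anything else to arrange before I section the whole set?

Arrange a test of fixed tissue. Whatever the source pressure, you still depend on getting glycans released from a section. With soybean nodules, MALDI imaging finds dozens in formalin-fixed paraffin sections and none identifiable in fresh-frozen ones. I wouldn't count on your source to close that gap. Different groups get different outcomes, though, and lupin might be more forgiving.

Give a few nodules 24 hours in 10% formalin, embed them in paraffin and section at 7 µm. Dewax, rehydrate and steam for 30 minutes in citraconic buffer around pH 3. Desiccate the slides without exchanging into water, then spray PNGase H+ Dj (105 U/mL, 25 µL/min, 15 passes). Keep them humid at 37°C for two hours before adding matrix. That procedure gives broader glycan coverage than PNGase F with a water exchange.

On your own instrument, run these beside matched cryosections and one paraffin slide exchanged into water, all with the same enzyme lot. Embed the soil series unless the cryosections show as many glycans, localized just as well.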